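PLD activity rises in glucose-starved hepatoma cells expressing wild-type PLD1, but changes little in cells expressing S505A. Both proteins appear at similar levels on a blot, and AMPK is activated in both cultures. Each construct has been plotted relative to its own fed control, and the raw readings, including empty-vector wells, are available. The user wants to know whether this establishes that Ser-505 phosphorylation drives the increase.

**Likely problem.** The mutant may be inactive. Alanine at this position reportedly abolishes basal lipase activity, and setting each baseline to one conceals that defect. A normal band shows only that the protein is present.

**Check.** Using raw readings from fed cells, calculate (mutant − vector)/(wild type − vector). A value near zero means the apparent activity is cellular background. If background swamps the comparison, silence endogenous PLD1 and express resistant constructs.

**Remedy.** Switch to S505Q, which blocks phosphorylation while keeping basal function. Verify that its fraction is close to one, given replicate variation, before looking at starvation. Then repeat the experiment and show absolute activities with the fold changes. Normal resting activity and a missing rise support the hypothesis if AMPK still activates and the mutant is less phosphorylated.

**Prevention.** At untested sites, prepare alanine and glutamine together and select on resting activity instead of likeness to serine. Evidence favoring glutamine is confined to this site, and alanine remains suitable wherever it preserves function. If neither does, these mutants cannot isolate phosphorylation's contribution.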